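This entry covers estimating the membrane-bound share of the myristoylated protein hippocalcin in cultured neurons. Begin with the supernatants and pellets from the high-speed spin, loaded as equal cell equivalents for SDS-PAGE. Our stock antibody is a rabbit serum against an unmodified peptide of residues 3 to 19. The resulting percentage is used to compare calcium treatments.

1. Probe with an antibody against a distant epitope. The stock serum may miss myristoylated hippocalcin even after denaturation, although its immunogen excludes Gly2. It could therefore report mainly unmodified, soluble protein.
2. Calculate pellet/(pellet + supernatant) from that antibody's linear-range signals, because these count both forms.
3. Before substituting the stock serum, blot matched dilutions of mass-verified modified and unmodified standards, and require similar responses. Evidence for such masking is sparse, so each serum needs its own check.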